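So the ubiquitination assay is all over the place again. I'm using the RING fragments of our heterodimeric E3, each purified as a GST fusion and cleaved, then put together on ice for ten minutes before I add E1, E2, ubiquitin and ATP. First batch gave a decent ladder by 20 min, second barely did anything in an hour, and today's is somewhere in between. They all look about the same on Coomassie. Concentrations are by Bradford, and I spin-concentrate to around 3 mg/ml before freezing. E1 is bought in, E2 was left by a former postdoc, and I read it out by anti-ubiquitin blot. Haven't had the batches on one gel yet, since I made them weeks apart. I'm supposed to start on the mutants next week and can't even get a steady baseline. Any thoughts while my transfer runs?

My best bet is varying amounts of folded heterodimer, which Coomassie and Bradford won't show. First, assay all three batches with one master mix at 0, 5, 20 and 60 minutes on one blot.

- If the ranking holds, it's the E3. Co-express the RINGs with 100 µM zinc chloride in the medium, avoid EDTA, and collect the dimer by gel filtration. Concentrate less and snap-freeze with 10% glycerol.
- If they match or are all weak, suspect the inherited E2, then E1 or ATP. Check E2 charging on a non-reducing gel, looking for a DTT-sensitive ubiquitin shift, and swap reagents individually if it's poor.
- If charging is fine but days differ, use fluorescent ubiquitin to bypass transfer variation.

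Hold the mutants until two wild-type preps agree, then purify wild type alongside them. Even if mixing works for wild type, retest inactive mutants by co-expression, since a destabilised RING may need its partner from the start to avoid aggregating.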